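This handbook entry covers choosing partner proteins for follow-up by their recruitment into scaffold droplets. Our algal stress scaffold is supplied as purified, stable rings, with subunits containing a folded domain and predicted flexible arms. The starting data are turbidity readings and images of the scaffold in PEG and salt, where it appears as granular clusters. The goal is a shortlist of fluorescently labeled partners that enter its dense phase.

1. Obtain droplets before scoring partners. Rings can sequester their flexible arms and aggregate when crowded, so fluorescence on these clusters may only reflect sticking.

2. Titrate urea using light scattering and circular dichroism. Select the minimum that separates subunits and spares the folded domain, because more weakens condensation. Stop if unfolding comes first.

3. Expose the scaffold to urea first, and maintain the selected level afterward so that rings cannot re-form. For 3 M, combine scaffold in 4 M urea with an equal volume of 2 M urea, 200 mM NaCl and 20% PEG 8000, both buffered. This recipe comes from one protein and may need adjusting.

4. Image after fifteen minutes beside buffer-only, urea-only and PEG-with-salt controls. Turbidity cannot distinguish clusters from droplets.

5. Test an assembly-defective scaffold without urea. Its droplets would argue against a denaturation artifact.

6. Measure recruitment with that mutant wherever possible, since urea can unfold partners or loosen their binding. Rank partners by background-corrected fluorescence inside droplets relative to outside, and verify the shortlist in cells.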